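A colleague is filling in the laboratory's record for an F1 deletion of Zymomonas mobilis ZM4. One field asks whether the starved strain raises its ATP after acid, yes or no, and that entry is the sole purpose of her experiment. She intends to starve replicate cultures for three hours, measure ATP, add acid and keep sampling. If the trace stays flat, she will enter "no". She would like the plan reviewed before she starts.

The plan is sound. A flat trace from this strain causes trouble when someone treats it as background and credits the entire wild-type rise to ATP synthase. That assumes the mutant makes ATP normally by other routes, yet after starvation it gives only a weak fold rise even with glucose, which yields ATP without the synthase. An FO deletion, meanwhile, still raises its ATP after either glucose or acid. Work on the source of wild-type ATP therefore calls for a parallel glucose pulse for each starved strain, with neither deletion subtracted by default.

Her record, however, asks only what this one strain does after acid. The mutant is the subject of the measurement and is not standing in for the background of any other cells. Comparing its ATP before and after the pulse answers the question directly, and the answer holds whatever the reason for the flatness. A glucose arm would not change the entry.

She should run the time course as written and, if it is flat, record "no ATP rise after acid" together with the starvation and pulse conditions.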